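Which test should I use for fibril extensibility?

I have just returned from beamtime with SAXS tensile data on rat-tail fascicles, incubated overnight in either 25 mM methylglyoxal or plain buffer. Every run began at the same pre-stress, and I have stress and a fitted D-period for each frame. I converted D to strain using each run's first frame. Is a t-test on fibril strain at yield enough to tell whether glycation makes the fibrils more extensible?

Look at those first-frame periods by group before testing anything. Doses like yours may shorten them by 1–2 nm, though the evidence is limited. Untreated fibrils only lengthen by roughly 2.4 nm before yield, so a shorter start alone could nearly double your strain.

If the baselines match, strain is fine. If they don't, graph stress against D in nanometres and test absolute D at yield, which tells you whether treated fibrils really reach a longer period. Quote stiffness in MPa/nm, from the steepest part of the smoothed fibril stress curve, and list strain as a secondary result.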